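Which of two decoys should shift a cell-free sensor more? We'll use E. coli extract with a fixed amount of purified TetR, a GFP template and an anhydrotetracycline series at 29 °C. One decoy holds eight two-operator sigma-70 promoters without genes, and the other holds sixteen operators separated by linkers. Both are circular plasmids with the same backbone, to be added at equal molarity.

Best answer: Exonuclease attack is what people usually warn about in extract, but your plasmids offer no free ends. What stands out is that only one set of sites shares its DNA with the transcription machinery. Sites in that position may retain less protein, possibly because initiation disrupts binding whether or not a gene follows.

Your extract supplies polymerase and sigma-70, so the promoter array could be the weaker sink. Substituting the other at the same dose might then cost you your low background.

Inside E. coli, spaced operators without promoters sequester TetR better at equal count. I'd tentatively expect that here too, with the linker array giving a brighter blank, smaller fold induction and a response at less inducer. To find out, run a dilution series of each decoy at matched operator concentrations, keeping total DNA constant with empty backbone. Take the inducer series lower than usual, and compare the decoy amounts that give the same midpoint.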